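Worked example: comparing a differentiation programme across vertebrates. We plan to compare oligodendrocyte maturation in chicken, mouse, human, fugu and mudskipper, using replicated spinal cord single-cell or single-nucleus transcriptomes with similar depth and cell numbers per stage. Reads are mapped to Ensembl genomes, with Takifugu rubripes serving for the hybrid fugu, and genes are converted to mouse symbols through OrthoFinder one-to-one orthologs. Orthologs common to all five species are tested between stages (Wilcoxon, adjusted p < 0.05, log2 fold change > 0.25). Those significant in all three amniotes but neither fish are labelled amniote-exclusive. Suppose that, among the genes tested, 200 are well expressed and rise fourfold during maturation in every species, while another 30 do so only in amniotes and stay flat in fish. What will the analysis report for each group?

The obvious reading is that the 200 genes will be reported as shared and the 30 as amniote-exclusive. A fourfold rise is a log2 fold change of 2, far above the 0.25 cutoff, and well-expressed genes should readily reach significance with comparable depth and cell numbers.

What could undo this is a gene looking absent in fish because it was never annotated or its ortholog was not matched, particularly with a hybrid mapped to a related reference. For that to create a false exclusive, however, a missing gene would have to be counted as nonsignificant. Here, only orthologs present in all five species are tested, so such genes leave the comparison before any label is assigned. Modest mapping losses in the hybrid would affect both stages similarly and leave a fourfold rise visible, and a false exclusive would need to fail in mudskipper too.

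The obvious reading holds. The analysis will report essentially all 200 as upregulated in every species, and the 30 as amniote-exclusive in their upregulation during maturation.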